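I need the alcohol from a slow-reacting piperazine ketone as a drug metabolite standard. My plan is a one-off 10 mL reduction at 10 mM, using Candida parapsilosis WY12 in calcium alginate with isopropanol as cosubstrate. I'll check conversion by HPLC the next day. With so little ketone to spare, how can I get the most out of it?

Swap your calcium bath for zinc. With WY12, calcium leaves conversion roughly 10–30 percentage points lower on the few slow piperazine ketones examined, although nobody has established why.

Drop the slurry into chilled 2% w/v zinc chloride and allow 12 hours for hardening. The advantage persists despite that long exposure. After three washes in 50 mM Tris, pH 7.5, shake 3 g of beads in your 10 mL (25 mM Tris, pH 7.0, 4% v/v isopropanol) at 30 °C for 24 hours. Faster wear is irrelevant to a one-off reaction, so use fresh zinc beads.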